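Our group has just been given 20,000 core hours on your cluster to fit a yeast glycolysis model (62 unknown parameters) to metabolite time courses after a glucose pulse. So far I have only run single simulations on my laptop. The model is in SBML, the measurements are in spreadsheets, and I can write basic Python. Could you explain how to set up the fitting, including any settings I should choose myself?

I would describe the problem in PEtab format and fit it with pyPESTO, using AMICI for simulation and fides for optimization. PEtab combines your SBML with tables of measurements, conditions, observables and parameters, which you can build from your spreadsheets and check with petablint. COPASI is a good alternative if you prefer a graphical interface.

The main choices are bounds, noise and initial state. Estimate on a log10 scale, with bounds about a hundredfold either side of literature values, entered in linear units. Fix known equilibrium constants, take noise levels from replicates, and check that data and model units match. Pre-equilibrate at the pre-pulse glucose level so that the response isn't mixed with initial drift. Start with solver tolerances of 1e-8 relative and 1e-10 absolute, and 2,000 iterations.

In fides, start with the 2D subspace solver. The full solver often finds fewer good fits for the same effort, probably because its exact steps follow errors in the approximate curvature. This may not hold for your model, so try both on identical trial starts and compare best-fit hits per gradient evaluation.

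Get five starts working on your laptop, then time 50 on the cluster. Use a job array with one core and a distinct seed per task, saving each result separately. If a start takes an hour, 1,000 starts use only 5% of your allocation.

Look for several starts reaching the same best value with curves that follow the data. If they don't, check gradients and failed simulations before trying scatter search. Keep at least half your hours for model revisions and profile likelihoods, which show which parameters the data determine.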